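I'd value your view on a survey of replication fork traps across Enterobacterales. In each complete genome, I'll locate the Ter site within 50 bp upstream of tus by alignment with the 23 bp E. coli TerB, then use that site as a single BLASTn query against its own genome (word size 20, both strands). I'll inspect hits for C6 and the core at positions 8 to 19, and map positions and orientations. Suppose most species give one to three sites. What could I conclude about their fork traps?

Very little about the size of the traps, I'm afraid, because one to three hits is what this search would give even in a genome with many functional sites.

I'm thinking about that word size. BLASTn needs 20 consecutive identical bases to start an alignment, and every 20-base window in a 23 bp query includes positions 4 to 20. A single mismatch anywhere in that stretch makes a site invisible. Real Ter sites vary outside the conserved C6 and core, including at positions 4, 5 and 7, so you'd miss most of E. coli's own ten. One hit is also guaranteed, since the query finds itself. Inspecting hits can remove lookalikes, but it can't recover missed sites.

So you'd be mapping near-identical copies of the tus-linked site, and you couldn't infer simpler traps or locate their boundaries. I'd switch to a position weight matrix or degenerate motif search, tune it to recover TerA to TerJ in E. coli, estimate chance hits with shuffled genomes, and then assess positions and orientations.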